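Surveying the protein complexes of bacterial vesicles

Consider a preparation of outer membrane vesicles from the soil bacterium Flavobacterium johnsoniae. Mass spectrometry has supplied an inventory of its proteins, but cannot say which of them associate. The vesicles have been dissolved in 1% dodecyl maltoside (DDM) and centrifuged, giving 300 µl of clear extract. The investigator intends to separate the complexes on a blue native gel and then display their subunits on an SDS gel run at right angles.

Such an extract is best washed before any dye is added. Partners are recognised as spots in a vertical line, and direct loading can produce smears that conceal even abundant complexes. Membrane lipid is the suspected cause. Once solubilised, it is unlikely to be removed by further clearing spins or desalting.

Keep 100 µl untreated. Mix the other 200 µl with 1.8 ml of cold native sample buffer containing 0.5% DDM, and return it to 200 µl on a 100 kDa regenerated cellulose ultrafilter. Start with short spins at about 3,000 × g, mixing gently between them. The cutoff matters because tighter membranes accumulate DDM micelles, which are roughly 70 kDa. A second wash with 0.1% DDM is optional. Assay the protein again and, immediately before loading, add Coomassie G-250 to a quarter of the detergent concentration.

Support for this treatment is qualitative and comes from one species, with lipid removal unmeasured. Therefore, compare equal protein loads after zero, one and two washes, and adopt the mildest treatment that gives compact, aligned spots.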